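An attachment that lasts through preparation can fail in a later liquid, and will tend to fail in every replicate treated alike.

Ionic liquids are deposited on thin carbon films to measure wetting. Large doses can lift the carbon, so that repeated measurements all describe partly exposed support instead of the intended surface.

Enzymes bound to zeolite particles by a peptide can leach into a releasing solution when only lightly crosslinked. Assaying more particles would just confirm their low activity, without revealing that working enzyme had left. Neither error averages away.

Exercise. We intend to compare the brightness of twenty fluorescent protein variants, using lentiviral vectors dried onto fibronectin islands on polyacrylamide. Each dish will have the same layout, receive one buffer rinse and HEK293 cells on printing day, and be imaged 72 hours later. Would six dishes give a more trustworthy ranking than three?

Solution. The vector corresponds to the carbon or enzyme, and the rinse to the liquid that may release it, although that mechanism is unverified here. Dim variants could acquire their bright neighbours' signal in every dish, so six dishes might only make an inflated value more precise.

No extra anchoring is needed, because undisturbed vector stays mostly where printed. It is rinsing, before seeding or after attachment, that can increase cross-contamination. Seed unrinsed dishes, give them 30 minutes at room temperature, and incubate in the same medium. Include duplicate and vector-free islands, and check the latter before choosing a replicate number.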